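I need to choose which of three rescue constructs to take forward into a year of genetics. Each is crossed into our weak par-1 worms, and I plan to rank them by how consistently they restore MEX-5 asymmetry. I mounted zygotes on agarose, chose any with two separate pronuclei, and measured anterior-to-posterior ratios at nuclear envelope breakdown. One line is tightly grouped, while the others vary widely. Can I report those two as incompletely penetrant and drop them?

Remeasure before dropping either. Your selection admits embryos compressed while still establishing polarity, which can scatter weak mutants' ratios and mimic incomplete penetrance.

For every line and control, let zygotes polarize in the mother. Mount promptly and, before viewing fluorescence, retain only those that had reached maternal pronuclear migration or later at coverslip contact. Replace younger or uncertain embryos without waiting for them to develop. Rank the constructs using these new ratios at nuclear envelope breakdown.

The sensitivity is known from just one allele, so also compare early and late mounts within your variable lines.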